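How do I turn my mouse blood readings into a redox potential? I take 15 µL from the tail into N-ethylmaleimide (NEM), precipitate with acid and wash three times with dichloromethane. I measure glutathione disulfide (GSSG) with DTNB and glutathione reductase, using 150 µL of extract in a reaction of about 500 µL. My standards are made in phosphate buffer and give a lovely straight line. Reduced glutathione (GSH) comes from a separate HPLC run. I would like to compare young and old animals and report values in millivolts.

Fix the GSSG values first, because they are probably about half what they should be. Dichloromethane washing slows the reductase, most likely because some solvent dissolves in the water layer. Your reaction is 30% extract, while your standards never met the solvent. Halving GSSG doubles the GSH/GSSG ratio and makes the potential about 9 mV too negative.

Extracting the standards too would remove the bias, but your signal would stay weak. Chloroform and ethyl acetate suppress it further. Switch to 1-octanol, which hardly dissolves in water and keeps about 95% of the rate.

1. Dilute fresh blood tenfold at once in hypotonic buffer with 2 mM NEM. After two minutes, add trichloroacetic acid to 1.5–2% and centrifuge.
2. Shake 150 µL of supernatant with 750 µL of octanol for two minutes. Spin for 30 seconds at 10,000 × g and discard the top layer.
3. Do this three times in all. The NEM fraction left is 0.2ⁿ after n washes, so about 16 µM remains. You need no evaporation step.
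4. Add the aqueous layer to 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base. Check the pH on a mock extract.
5. Add DTNB and NADPH to 0.15 mM each, start with reductase at 0.2 U/mL, and follow A412 for two minutes. Keep everything at one temperature.
6. Subtract the blank slope, divide by the calibration slope of identically processed standards, and correct for dilution.
7. Calculate E = E°′ + (RT/2F) ln([GSSG]/[GSH]²). Use molar concentrations and the E°′ for your pH, and multiply volts by 1,000.

The procedure was developed for human blood, so verify precision and spike recovery in mice. Don't simply double your old numbers. Run a fully processed standard beside a plain one to see how much your own preparation loses.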